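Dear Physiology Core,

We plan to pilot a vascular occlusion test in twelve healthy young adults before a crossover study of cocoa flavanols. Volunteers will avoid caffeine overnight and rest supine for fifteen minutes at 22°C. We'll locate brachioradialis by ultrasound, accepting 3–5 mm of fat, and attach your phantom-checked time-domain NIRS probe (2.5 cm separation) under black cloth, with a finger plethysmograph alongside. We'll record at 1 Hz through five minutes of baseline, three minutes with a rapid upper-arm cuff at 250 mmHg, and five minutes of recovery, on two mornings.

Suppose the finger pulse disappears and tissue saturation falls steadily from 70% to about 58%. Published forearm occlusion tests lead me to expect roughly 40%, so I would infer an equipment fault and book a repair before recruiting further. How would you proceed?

A fall from 70% to 58% in three minutes is four percentage points per minute, which we can compare with what resting muscle should consume. As a rough estimate, oxygen use of 0.05 to 0.1 ml per 100 g per minute, drawn from typical hemoglobin and myoglobin stores, would lower saturation by four to ten points per minute. Your slope is at the slow end, but plausible for rested, supine volunteers.

Incomplete occlusion would blunt the fall, and a finger plethysmograph can miss slow, nonpulsatile inflow. However, rapid inflation to 250 mmHg in healthy young adults, with a lost pulse and steady desaturation, makes that unlikely. Overlying fat can dilute the muscle signal in a way a uniform phantom would not reveal, but 3–5 mm at this separation should have a modest effect and would not indicate a fault. The black cloth addresses stray light, while the phantom check and sensible baseline argue against gross instrument error.

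The weakest step is the expectation of 40%, which none of your checks tests. Many forearm protocols occlude for five minutes, and your trace, still falling at release, would extrapolate to roughly 50% by then. Many also use continuous-wave oximeters, whose scattering assumptions and calibration algorithms can give substantially different saturation swings from time-domain instruments. Duration, device and muscle site together could plausibly explain the gap. You could therefore send away a healthy instrument and get the same 58% when it returned.

I would continue the pilot without booking a repair, changing only the benchmark: compare your desaturation slope with time-domain measurements from a similar site and fat thickness, rather than expecting a minimum borrowed from other protocols. Your two mornings will then show whether the response is repeatable enough for the crossover, where each volunteer is compared with themselves. I am fairly confident that the risk of an equipment fault is low, and that the greater risk is delaying recruitment over a comparison between unlike measurements.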